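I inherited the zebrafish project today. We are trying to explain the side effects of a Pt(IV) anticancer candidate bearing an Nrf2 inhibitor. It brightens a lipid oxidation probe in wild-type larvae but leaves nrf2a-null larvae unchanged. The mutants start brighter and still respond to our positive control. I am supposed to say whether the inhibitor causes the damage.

I can't say yet. Both payloads need reduction to come free, and losing Nrf2 might slow that, regardless of baseline or probe headroom. I'll add free cisplatin, which skips reduction. What decides it is a time course in both genotypes, with total platinum for uptake and LC-MS of intact complex and freed inhibitor for release. Only if both match will I credit the target. Glutathione can't answer this, since protein cysteines may be the reductant. Reports conflict even in cultured cells, so I must check in our fish.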